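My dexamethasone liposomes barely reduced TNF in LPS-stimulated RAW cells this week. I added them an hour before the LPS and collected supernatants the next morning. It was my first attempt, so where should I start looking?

Start by running free dexamethasone beside the liposomes, which tells you whether the problem is the formulation or the assay. Try 1 nM to 1 µM of each, with untreated, LPS plus vehicle, and LPS plus empty liposome controls. Expect clear but often partial suppression by 100 nM free drug.

- If only free drug works, my first suspect is low loading, because dexamethasone readily escapes during dialysis or washing. Dissolve an aliquot in methanol, measure it by HPLC at about 240 nm, and dose by measured content.
- If loading is fine, an hour may be too short for uptake and release, particularly with dexamethasone phosphate. Compare it with 4 hours and overnight pretreatment.
- If free drug also fails, strong overnight stimulation may be masking the effect. Use about 10 ng/mL LPS and collect at 4 to 6 hours, with low-passage cells and a fresh drug stock.
- If empty liposomes increase TNF, test them without LPS and suspect endotoxin or a cationic lipid. Remake them with endotoxin-free materials.

Before repeating anything, check that this week's readings fell within the standard curve. RAW cells make enough TNF to saturate an ELISA, so rerunning leftovers at 1:10 and 1:50 could reveal a difference. If TNF stays stubborn, measure IL-6, which is often more sensitive to dexamethasone.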